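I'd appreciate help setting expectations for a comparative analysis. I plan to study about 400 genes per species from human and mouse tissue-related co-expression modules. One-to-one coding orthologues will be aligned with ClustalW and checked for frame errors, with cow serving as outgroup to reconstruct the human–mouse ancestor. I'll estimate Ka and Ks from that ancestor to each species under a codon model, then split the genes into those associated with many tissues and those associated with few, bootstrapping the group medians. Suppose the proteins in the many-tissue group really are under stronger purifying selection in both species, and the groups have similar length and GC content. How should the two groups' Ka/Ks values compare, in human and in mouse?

The natural expectation is a lower median Ka/Ks in the many-tissue group in both species. Stronger purifying selection removes more amino-acid changes, lowering Ka, while Ks mostly follows the local mutation rate and should be similar between groups.

What could undo this is saturation at synonymous sites. If most had changed repeatedly since the human–mouse split, Ks would be poorly estimated and the ratios could become too noisy or biased to compare. That becomes serious when Ks is well above one substitution per site. Human–mouse Ks is typically about 0.5 to 0.6 in total, and you are dividing it between two branches, roughly 0.15 to 0.2 for human and 0.35 to 0.4 for mouse. Some sites will have changed more than once, but a codon model corrects for that well at these distances, and cow is close enough to be an informative outgroup.

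To create or erase the contrast, any remaining error would also have to affect one group more than the other. Both share the same divergence time and have similar length and GC content, so there is little reason for that, and medians are insensitive to the occasional gene with an extreme Ks. Saturation is therefore too slight to alter the comparison.

The straightforward expectation holds. Both groups should have medians well below one, roughly in the range of 0.05 to 0.2, with the difference coming mainly from Ka. Mouse should show larger Ka and Ks than human because its lineage has accumulated substitutions faster, while its ratios may be slightly lower, consistent with more effective selection in larger populations. The size of the gap between groups, and whether its bootstrap interval excludes zero, will depend on how much the constraint differs and how evenly the genes split. Expect the many-tissue genes to have the lower Ka/Ks in both human and mouse.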